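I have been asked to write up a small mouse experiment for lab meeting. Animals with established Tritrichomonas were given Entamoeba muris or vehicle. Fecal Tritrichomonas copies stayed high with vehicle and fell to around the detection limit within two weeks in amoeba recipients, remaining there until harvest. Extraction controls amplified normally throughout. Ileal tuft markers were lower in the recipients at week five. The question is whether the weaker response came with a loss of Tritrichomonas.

Ordinarily one reads burden from fecal qPCR, whose weakness is that it can miss a cecal decline. That matters when pellets look alike across groups but tuft responses differ, and then I would need cecal copies before suggesting suppression. Here, though, the fecal signal all but disappeared, with working controls. No decline is being hidden, and feces are adequate for detecting one this large. I will use the data as they are, plot copies over time, and report that lower tuft marker expression accompanied a marked loss of Tritrichomonas, without claiming causation or complete clearance.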